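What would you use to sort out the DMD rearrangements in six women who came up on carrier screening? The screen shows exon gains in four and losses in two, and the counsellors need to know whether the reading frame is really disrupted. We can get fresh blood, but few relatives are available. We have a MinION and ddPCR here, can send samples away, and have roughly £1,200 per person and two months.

I'd use adaptive sampling on your MinION. The main question is whether each gain lies in tandem within DMD or is inserted elsewhere, leaving the gene intact, and long reads can usually show this without relatives.

1. Extract high molecular weight DNA from fresh EDTA blood, shear to about 20 kb and prepare ligation libraries.
2. Target all of DMD plus a megabase or so on each side. Allow one flow cell per woman, with two washes and reloads, aiming for 20 to 30×. Budget roughly £700 to £900 each.
3. Align to the whole genome, plot binned depth across the target, run Sniffles2 and inspect the junctions in IGV. The junctions should explain every copy number change. Sniffles can filter out real events over 50 kb, so if one is missing, try `--long-del-coverage 1.5 --long-dup-coverage 1.1`. Large gains may still be missed or wrongly sized, so read the split alignments at each depth step and accept only calls whose boundaries match.
4. Confirm with junction PCR and Sanger sequencing, plus ddPCR for dosage, using an accredited laboratory for reporting.

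Deletions and direct tandem duplications then give a predicted frame, although that does not guarantee severity. Start with the gains, since the two losses may need only MLPA if their exon boundaries are clear.

Large or complex gains can remain ambiguous when reads cannot span the duplicated segment. Send those for optical genome mapping, freezing blood at minus 80°C at the first draw and reserving the money saved on the losses. Test any available male relative too, because a healthy adult carrier with normal creatine kinase is strong reassurance.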